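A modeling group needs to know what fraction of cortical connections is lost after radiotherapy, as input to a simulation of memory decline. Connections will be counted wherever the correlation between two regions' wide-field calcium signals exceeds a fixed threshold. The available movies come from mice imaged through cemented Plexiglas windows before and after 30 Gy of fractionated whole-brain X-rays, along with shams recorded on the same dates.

The usual calculation subtracts sham change from treated change, but this retains any damage the X-rays did to the window.

Write a region's recording as y = as + n, with transmission a, neural signal s and independent noise n. For two regions with equal signal variance S and noise variance N, measured correlation is r = qρ, where ρ is the true correlation and q = a²S/(a²S + N).

The after-to-before ratio is therefore (q₁/q₀)(ρ₁/ρ₀). A degraded window lowers q₁ and pushes intact connections below threshold. Sham windows share only ordinary aging, so they cannot cancel this factor.

The groups must instead have equivalent optics. Randomize age-matched mice, irradiate or sham-treat them, and only then implant, forgoing baselines. Image at matched window ages, correct for hemoglobin, and estimate the lost fraction as 1 − (mean irradiated count/mean control count). Weaker neural activity also lowers q, so check signal-to-noise before interpreting that fraction.

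Evidence for window damage remains sparse. Compare raw brightness and vessel sharpness across groups, and use the older movies only with electrophysiological confirmation.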